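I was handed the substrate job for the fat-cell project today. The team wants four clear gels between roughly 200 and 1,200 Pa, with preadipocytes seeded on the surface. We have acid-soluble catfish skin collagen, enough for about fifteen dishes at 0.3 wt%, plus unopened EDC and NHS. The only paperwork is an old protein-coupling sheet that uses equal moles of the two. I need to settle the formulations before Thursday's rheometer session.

A rushed series from that sheet could give me four doses with no predictable spacing in stiffness. In directly gelled tilapia collagen, the response loses linearity when NHS:EDC is 0.5 or 1. At 0.1 it climbs steadily and then flattens, so I will fix that ratio first.

What about doses? Doubling upward from a few millimolar would waste scarce material, since tilapia barely gels at 10 mM EDC. Its useful stretch is 22–100 mM, for roughly 150–1,500 Pa. I have no evidence that catfish matches, so I need a pilot.

I will cast duplicates at 22, 50 and 100 mM EDC, with 2.2, 5 and 10 mM NHS. The collagen stock stays at pH 3, and I will add no neutralizing buffer, which would invite fibrils and haze. I will keep NaCl constant, mix cold, set overnight at 25 °C, and wash in PBS.

After 24 hours I will run frequency sweeps at 37 °C. If G′ stays above the loss modulus and rises with dose, I can interpolate each target between adjacent points.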